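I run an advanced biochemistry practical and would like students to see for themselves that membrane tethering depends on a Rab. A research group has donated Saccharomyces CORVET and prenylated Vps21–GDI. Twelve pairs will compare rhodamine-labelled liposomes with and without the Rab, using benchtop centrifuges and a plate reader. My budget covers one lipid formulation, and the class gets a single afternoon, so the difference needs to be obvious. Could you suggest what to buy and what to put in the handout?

Put your money into PI3P, and buy enough of the long-chain form to make up 10 mol% of the lipid. The vacuole-like recipes you will find for HOPS contain just 1–2 mol%. At that level CORVET tethers weakly, and students could conclude that the Rab does nothing.

You cannot recover the cost by using only dilinoleoyl PC and PE as the base, or by switching to palmitoyl-oleoyl lipids. Either economy undermines tethering despite the extra PI3P. Only the PC share should shrink.

For each micromole of lipid, you will need 100 nmol PI3P, 376 nmol dilinoleoyl PC, 180 nmol dilinoleoyl PE, 44 nmol dilinoleoyl PS, 20 nmol dilinoleoyl PA, 180 nmol soy PI, 80 nmol ergosterol, 10 nmol diacylglycerol and 10 nmol rhodamine-PE. Extrude the liposomes to 100 nm shortly before class, and give students these instructions.

1. Split the liposomes in two. Give one half Vps21–GDI at one molecule per 1,000 lipids, and give the other half buffer.
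2. Warm both for half an hour at 30 °C with 1 mM GTP and 20 mM EDTA, then add magnesium chloride to 25 mM.
3. From each half, set up two tubes at 0.17 mM lipid, one with 100 nM CORVET and one without. Leave them for ten minutes at 27 °C.
4. Sample each tube for fluorescence, centrifuge for five minutes at 2,500 × g, and sample the liquid above the pellet.
5. Work out the proportion tethered as one minus the ratio of the second reading to the first.

Only the tube containing both proteins should lose much fluorescence. Rehearse once with the donated material, since the recipe has not been widely validated and changes in vesicle size or protein amounts may alter what it needs. If the contrast is faint, check the PI3P amount and the other lipids before doubting the gift.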